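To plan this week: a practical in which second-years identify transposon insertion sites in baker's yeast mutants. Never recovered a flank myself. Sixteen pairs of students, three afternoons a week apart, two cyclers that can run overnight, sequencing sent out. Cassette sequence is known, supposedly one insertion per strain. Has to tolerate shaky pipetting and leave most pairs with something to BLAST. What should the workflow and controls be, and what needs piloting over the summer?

I'd use two-round semi-random PCR, which tolerates crude DNA and needs no digestion or ligation. I need two nested, outward-facing cassette primers, a tailed degenerate primer and a tail primer. A sequencing primer about 100 bases inside the cassette end will keep the junction readable.

On afternoon one, each pair extracts two strains by lithium acetate and SDS lysis with ethanol precipitation, then adds 2 µl to 23 µl of aliquoted master mix. My starting program is six cycles annealing at 30°C, then 30 at 45°C, with two-minute extensions. It runs overnight and I freeze the tubes.

On afternoon two, they dilute the products about 1:20 and set up the nested and tail primer reaction, for 30 cycles at about 55 to 60°C. Next morning I run the gels, clean up reactions with a dominant band using exonuclease I and phosphatase, and send them off. Several bands can still read well, since real products share one junction.

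On afternoon three, they inspect gels and traces, find the cassette end, and BLAST the adjoining sequence at the Saccharomyces Genome Database. A hit only counts if the junction is there.

Each pair runs two unknowns, a mapped strain and water, making 64 tubes per round. I'll add a few reactions with the untransformed parent to show background bands.

Over the summer, I'll map every strain myself, comparing two or three degenerate primers and keeping strains that work twice. If background dominates, I'll test a first round of about 20 stringent cycles, where only the cassette primer binds, then just one to three permissive ones. That may favor junctions, which need the degenerate primer to prime once rather than at both ends. Mixed traces starting at the junction suggest multiple insertions, so those strains go, along with any reading into vector, the 2-micron plasmid or repeats. Then a novice should try the handout with frozen aliquots and the real weekly gaps, while I check that sequencing returns in time.

If fewer than about three quarters work, I'll try the other cassette end, then inverse PCR with the ligations prepared for them. Spare DNA, first-round products and summer traces will let any pair rejoin after a failure.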